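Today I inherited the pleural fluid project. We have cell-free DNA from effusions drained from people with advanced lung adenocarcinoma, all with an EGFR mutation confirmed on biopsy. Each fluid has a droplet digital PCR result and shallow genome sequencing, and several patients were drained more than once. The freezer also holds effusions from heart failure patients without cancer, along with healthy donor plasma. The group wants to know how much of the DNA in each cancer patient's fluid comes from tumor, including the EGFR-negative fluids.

I should measure how low ichorCNA can read in our hands, then take values well above that floor seriously regardless of EGFR status. Capping negatives at twice the PCR limit would be a mistake, since one mutation can go undetected amid abundant tumor DNA.

The nominal 3% limit will not do either. In plasma, estimates sometimes stick near 5% even at 6× with low-purity settings, while many datasets reach lower values or zero with tumor DNA still present. I cannot assume which behavior carries over to pleural fluid.

First come the controls, which deserve most of my effort. Healthy plasma checks the pipeline, but the heart failure effusions are my closest equivalent to healthy material. Those used as controls must stay out of the reference panel. I also need cancer patients' fluids independently shown to have little tumor DNA, perhaps by deep multigene sequencing, because cancer-free controls may understate the floor.

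Second, I will correlate the two measurements within quartiles of positive EGFR allele fraction. Any band where ichorCNA stays level as EGFR declines gets marked unquantifiable. A zero will mean only that no signal was resolved.

Third, I will compare high-reading negatives with biopsy copy number, repeat drainages and clinical history. The chance of loading no mutant molecules is roughly exp(−300 × ng × expected allele fraction). With 2 ng and an expected 5%, that would be exp(−30), so I could not blame input.

Fourth, if the group needs lower values, I can try a random forest trained on PCR allele fraction. Its inputs would be arm-level aneuploidy summaries, weights of a normal mixture fitted to fragment lengths, and the first two principal components of GC-corrected 100–150 bp to 151–220 bp ratios in 5 Mb bins. Doubling its output assumes a diploid heterozygous mutation, which EGFR amplification would violate.

Last, those size windows come from plasma, so I must test the model on wholly excluded patients and inspect the low end separately.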